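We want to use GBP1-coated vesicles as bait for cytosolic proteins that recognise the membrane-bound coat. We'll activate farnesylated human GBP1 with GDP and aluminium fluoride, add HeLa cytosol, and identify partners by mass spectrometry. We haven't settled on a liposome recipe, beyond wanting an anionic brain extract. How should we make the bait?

Your experiment depends on presenting one particular form of a protein that has two ways to assemble. If a lipid anchor can be hidden within a polymer as well as in a membrane, mixing the ingredients may yield the wrong form, displaying different surfaces.

With Folch fraction I, GBP1 can end up mainly in free discs and stacks, so your supposed coat partners might be polymer partners. Adding charge with phosphatidylserine or PI(4,5)P2 does not correct this.

Specify brain polar lipid extract, extruded to 100 nm. Incubate 0.5 mg/ml with 10 µM protein, 200 µM GDP, 300 µM AlCl3 and 10 mM NaF in magnesium-containing buffer for 10–15 minutes at room temperature. The preference is empirical and varies between reports, so validate your bait. Both forms pellet, so look for increased protein-to-lipid FRET and fringed vesicles by electron microscopy before adding cytosol.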